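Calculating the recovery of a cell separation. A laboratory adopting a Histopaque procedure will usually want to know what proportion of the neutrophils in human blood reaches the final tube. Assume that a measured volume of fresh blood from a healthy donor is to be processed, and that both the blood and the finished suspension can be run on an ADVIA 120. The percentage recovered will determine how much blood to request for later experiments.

The starting and final neutrophil numbers require different methods. For the unprocessed blood, multiply the automated neutrophil concentration by the volume used.

For the finished suspension, the automated neutrophil count is too low. Separation diminishes the cells' peroxidase signal, and the instrument places some in its monocyte gate. Neutrophils that are present in the tube thus appear to have been lost, which understates recovery and leads to unnecessarily large blood draws. The share affected is not known well enough to adjust for, but the total leukocyte count remains valid.

Measure that total, then prepare a Pappenheim-stained cytospin from the same tube. Examine several hundred leukocytes and calculate the fraction that are neutrophils. Morphological counting is independent of peroxidase, and its place here comes from practical application rather than a quantified comparison with the instrument. With matching units, calculate:

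Recovery (%) = 100 × (suspension total concentration × suspension volume × cytospin neutrophil fraction) / (blood neutrophil concentration × blood volume).

Use this recovery to set the blood volume for future preparations.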